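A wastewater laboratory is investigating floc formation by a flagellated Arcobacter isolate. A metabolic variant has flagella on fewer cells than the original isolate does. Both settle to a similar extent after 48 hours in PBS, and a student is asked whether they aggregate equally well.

1. Why is this result inconclusive?

The liquid can determine whether a partial defect shows. In the related Campylobacter jejuni, PBS, plain broth and late readings can each conceal one.

2. What should the student try?

Stand both strains at OD600 1.0 in Mueller-Hinton broth with 0.002% Tween-20 at room temperature. Sample the top initially and at 24 hours, then compare 100 × (initial OD − final OD) / initial OD.

3. Will that necessarily work for Arcobacter?

No, the evidence concerns only one C. jejuni gene. Include PBS and plain broth for comparison, and confirm any difference with fresh cultures.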